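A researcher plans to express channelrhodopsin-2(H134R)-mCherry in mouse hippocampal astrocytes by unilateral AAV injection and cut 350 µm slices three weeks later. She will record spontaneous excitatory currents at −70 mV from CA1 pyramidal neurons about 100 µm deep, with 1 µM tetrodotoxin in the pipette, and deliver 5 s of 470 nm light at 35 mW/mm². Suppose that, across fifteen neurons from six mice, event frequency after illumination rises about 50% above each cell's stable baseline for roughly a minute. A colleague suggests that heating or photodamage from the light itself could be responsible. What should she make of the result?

The obvious reading is that activating channelrhodopsin in astrocytes temporarily increases excitatory synaptic input to CA1 neurons.

Could the light do this alone? Warming does raise spontaneous release, but a 50% increase would probably need several degrees. As a rough estimate, 5 s at this intensity would warm a thin, perfused slice by about a degree or less. That heat would dissipate within seconds of the light going off, whereas the response lasts a minute. Photodamage is also a poor fit, since this is one brief exposure, and injury would tend to cause lasting or worsening changes instead of a return to baseline. Illuminating opsin-free slices is the routine way to confirm this, but neither mechanism is likely to explain the effect.

She can reasonably attribute the rise to astrocyte stimulation, consistent with signalling that enhances glutamate release. Because tetrodotoxin is only in the pipette, the surrounding neurons can still fire, so the extra events may reflect either more presynaptic spiking or a higher release probability.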